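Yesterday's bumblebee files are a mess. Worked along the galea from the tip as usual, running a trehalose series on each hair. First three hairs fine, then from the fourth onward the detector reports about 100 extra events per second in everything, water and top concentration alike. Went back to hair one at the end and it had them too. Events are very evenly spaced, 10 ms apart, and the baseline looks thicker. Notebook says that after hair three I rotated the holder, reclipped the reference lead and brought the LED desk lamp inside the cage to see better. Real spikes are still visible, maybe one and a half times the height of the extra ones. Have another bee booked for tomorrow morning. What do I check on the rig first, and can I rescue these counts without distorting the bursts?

Check the LED lamp first. Events 10 ms apart match rectified 50 Hz mains, and their appearance on hair one points to the rig. Today, connect the electrodes through saline, recreate yesterday's arrangement, then unplug the lamp and remove it and its cable from the cage. If noise remains, clean and reclip the reference lead, since poor contact could also explain the thick baseline. Then check the cage ground and rotate the holder back. Tomorrow, use a battery torch or fibre optic light.

The counts are probably recoverable. Working on copies, mark artefacts in quiet stretches and track their timing through the bursts, allowing for slight mains drift. Take the median of spike-free cycles to make a template for each file, subtract it at every expected occurrence, and detect spikes again. Avoid blanking or deleting events at 10 ms intervals, which removes real burst spikes. A 100 Hz notch leaves the harmonics, and a height ratio of 1.5 is too tight to trust a threshold alone.

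To validate this, add a spike-free stretch of the interference to a clean recording from the first three hairs, and check that cleaning restores the original counts and burst intervals. Recovered spikes should also show no peak or gap within the 10 ms cycle. Exclude any files that fail or are clipped.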